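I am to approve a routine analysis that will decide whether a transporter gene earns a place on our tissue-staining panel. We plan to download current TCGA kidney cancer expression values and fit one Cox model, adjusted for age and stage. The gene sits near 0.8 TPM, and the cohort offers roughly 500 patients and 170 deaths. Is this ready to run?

Most people would ask about too few events, but 170 is ample for so small a model.

What bothers me is that every value comes from one computational method. Diagnostics within a method cannot show what another would give. Chemists meet this when a calculation passes its spin check yet classifies an excited molecule's ring differently from a fuller calculation, for reasons unknown.

My fixed choice is the RNA pipeline. With so few reads, assignment rules probably shuffle patients, and I could confidently award or deny a panel slot on that basis.

The evidence is thin, but standard quantifications of a weak gene can correlate at only about 0.4 and support different survival conclusions. So I will name STAR as primary beforehand, fetch legacy RSEM too, and keep the shared patients. I will measure their correlation, standardize each, and report identical Cox models per standard deviation side by side.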